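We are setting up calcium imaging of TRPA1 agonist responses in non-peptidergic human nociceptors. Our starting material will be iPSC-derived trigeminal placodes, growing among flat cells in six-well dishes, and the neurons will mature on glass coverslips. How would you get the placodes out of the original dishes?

Any transfer that parts precursors from their neighbours can alter their fate. Trigeminal placodes grown alone lose CGRP, probably because the flat cells supply a signal that sustains it. People studying CGRP release therefore replate the entire culture, using Accutase, at 200,000 cells/cm² on Matrigel with forskolin.

That only does harm if peptidergic neurons are the goal. You want the non-peptidergic kind, which is just what isolated placodes become.

Pick the placodes by hand in the usual way, leave the flat cells behind, and mature the neurons on your coated coverslips. They should keep RUNX1 and RET while lacking CGRP. Image enough cells to allow for a little under half responding to a TRPA1 agonist.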